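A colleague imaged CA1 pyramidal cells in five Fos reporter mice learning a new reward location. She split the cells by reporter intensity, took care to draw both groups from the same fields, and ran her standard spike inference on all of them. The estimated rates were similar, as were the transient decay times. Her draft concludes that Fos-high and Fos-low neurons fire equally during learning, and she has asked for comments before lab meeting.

The conclusion needs changing, because it depends on both groups converting spikes into fluorescence equally. When the same spikes are triggered in slices, Fos-induced CA1 cells respond with smaller transients than non-induced cells. Her result therefore leans towards greater firing, or a different spike pattern, in the Fos-high group. Sharing fields cannot cancel a difference between the cells themselves. Nor are the decay times reassuring, since kinetics and intrinsic electrophysiology look alike despite the amplitude gap.

The effect is known only from young mice of one reporter line, ex vivo, so she cannot borrow a correction. She should measure it as follows.

1. Prepare slices with the same reporter, indicator and expression method, and image neighbouring induced and non-induced cells during current-clamp recording.
2. Elicit known spike numbers, from singles to bursts. At each count, compare peak ΔF/F, integrated ΔF/F and decay.
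3. Calculate g by dividing the Fos-high integral per spike by the Fos-low integral per spike.
4. If signal grows roughly in proportion to spike count, divide the high-to-low ratio of integrated ΔF/F per second from the task by g. This is the step that could change her answer. Purely as arithmetic, equal signals and a g of 0.85 would mean about 18% more spikes. Carry the uncertainty through across animals, and report a range if g shifts with count.
5. Degrade the calibration traces to in vivo noise levels and pass them through her pipeline. Compare the share of spikes found in each group, since thresholds may deepen the undercount.
6. Present the task transients' rate, amplitude, duration and integral individually. Fos-high cells can accumulate more signal through longer events without having more of them.

For lab meeting, she can say that estimated rates were alike, but that Fos-high firing may be underestimated. Distinguishing more spikes from rearranged spikes during learning would require electrophysiology in behaving mice.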